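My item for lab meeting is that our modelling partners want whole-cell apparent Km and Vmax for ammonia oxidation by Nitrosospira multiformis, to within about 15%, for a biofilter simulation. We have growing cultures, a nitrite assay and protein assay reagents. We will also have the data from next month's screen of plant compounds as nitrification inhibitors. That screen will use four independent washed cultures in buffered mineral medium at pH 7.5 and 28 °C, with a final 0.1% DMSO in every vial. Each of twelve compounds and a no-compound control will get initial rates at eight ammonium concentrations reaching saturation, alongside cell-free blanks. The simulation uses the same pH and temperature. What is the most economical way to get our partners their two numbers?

The tempting route is to fit the screen's no-compound curves, which cost nothing extra. That works if those vials represent the cells your partners want to simulate.

Temperature and pH match, which matters because the enzyme is generally understood to use free ammonia, whose share of total ammonium depends on both. Initial rates limit acidification and nitrite accumulation, the blanks cover chemical background, and eight concentrations reaching saturation in four cultures should give reasonable precision. Washed cells may differ from a biofilm, but your partners asked for whole-cell constants, and a separate suspension experiment would share that limitation.

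What remains is the DMSO. It is harmless to the screen's comparisons because every vial contains it, but the biofilter will contain none. Although 0.1% sounds negligible, it is about 14 mM. From background knowledge, the half-saturation constant in such organisms is on the order of micromolar to tens of micromolar free ammonia, so the solvent would be in several hundredfold excess or more. I also know that ammonia monooxygenase accepts, or is inhibited by, many small organic molecules, including sulfur compounds. Even weak competition could therefore raise the apparent Km by more than 15% while leaving the saturated rate looking healthy.

I do not know that DMSO does this in your strain, and it may do nothing. However, the screen cannot reveal it, since cell-free blanks have no enzyme and all four cultures would share the bias. A solvent check at saturating ammonium alone could miss it too.

So use next month's screen, but add one DMSO-free series of the same eight concentrations to each culture, with water replacing the solvent. That is 32 vials on top of 416, or about 8% more. Measure protein in each washed suspension, fit each culture separately, and send your partners the solvent-free Km, labelled as total ammonium at pH 7.5, and Vmax per milligram of protein, with their uncertainties. I am fairly confident this is the cheapest defensible route.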